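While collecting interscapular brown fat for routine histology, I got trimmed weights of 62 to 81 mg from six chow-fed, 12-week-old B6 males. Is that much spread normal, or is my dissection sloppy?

That spread is normal, and the weights are right for chow-fed B6 males of that age. Your range suggests a coefficient of variation around 10%, which differences in body size and lipid content easily explain.

Keep trimming the same way, taking both lobes and removing the pale white fat and any attached muscle, then blot and weigh promptly. For histology, about 24 hours in 10% neutral buffered formalin followed by 70% ethanol works well.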